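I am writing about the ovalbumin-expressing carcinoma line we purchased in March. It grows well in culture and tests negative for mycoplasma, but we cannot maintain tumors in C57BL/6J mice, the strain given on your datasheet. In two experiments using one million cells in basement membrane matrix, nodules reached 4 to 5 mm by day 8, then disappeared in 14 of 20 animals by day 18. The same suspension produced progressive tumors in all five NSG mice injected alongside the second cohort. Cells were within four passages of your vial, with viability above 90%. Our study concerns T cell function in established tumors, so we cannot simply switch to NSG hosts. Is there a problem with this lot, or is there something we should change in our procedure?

This pattern points to immune rejection, most likely of ovalbumin, rather than a defective lot. Growth in all five NSG mice shows that the cells are tumorigenic, and regression between days 8 and 18 fits a T cell response. Some of the day 8 nodule will also have been matrix.

The first change I would try is a single 200 µg intraperitoneal dose of depleting anti-CD8, such as clone 2.43, at implantation. This can let tumors establish, with CD8 cells returning by about three weeks to infiltrate them and express exhaustion markers. Results may differ for this line, so pilot it against an isotype control. Restored growth would also confirm CD8-mediated rejection. Check blood for depletion and recovery with a noncompeting CD8 stain before starting your studies, and test function by peptide-stimulated interferon gamma. Recovered cells may not be entirely normal, and later immunotherapy could be less effective, so include undepleted treated controls and compare CD103 on tumor-specific cells if you test treatments.

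Alongside that pilot, I would check these causes in order:

- Ovalbumin, along with any reporter or selection marker, may be too immunogenic. Inject the parental line alongside, and stain blood from undepleted mice with Kb-SIINFEKL tetramer around day 10 to 14. Parental growth with rejection of the ovalbumin line implicates the construct.
- The hosts may be mismatched. Male-derived cells can be rejected by females, so confirm the line's sex and substrain of origin, and use males if uncertain. Suspect this if the parental line also regresses.
- Implantation conditions may favor rejection. Compare your current dose with three to five million cells, with and without matrix, in five mice per group aged 6 to 8 weeks. A higher dose sometimes helps, but may only produce larger nodules that still regress.

If rejection persists, or you need initial priming intact, the best route depends on your experiment. For endogenous T cell responses, select a lower-expressing clone or use inducible ovalbumin, switched on once tumors are established. If transferred OT-I cells are acceptable, use ovalbumin-tolerant hosts such as Act-mOVA, bearing in mind that OT-I cells will also meet antigen in normal tissues, or Rag1 knockouts. B16-OVA is a dependable fallback if the tumor type is flexible.

Before using any of the six persisting tumors, verify ovalbumin and H-2Kb expression, since escapers often lose them. Please also send us your lot number, host sex and growth curves, so that we can compare your conditions with those behind the datasheet recommendation.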